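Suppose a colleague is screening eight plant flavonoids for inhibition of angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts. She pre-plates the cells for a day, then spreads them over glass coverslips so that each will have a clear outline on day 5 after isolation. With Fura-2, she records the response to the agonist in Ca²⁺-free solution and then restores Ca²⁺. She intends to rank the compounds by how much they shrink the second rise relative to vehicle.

Her vehicle controls will have no measurable entry to inhibit. By day 5, these fibroblasts grown sparsely on glass are myofibroblast-like, and they also release less stored Ca²⁺ than dense cultures. The screen needs a local density above about 300 cells/mm², even though outlining becomes harder. She should put 10,000 pre-plated cells on each dry coverslip in a 10 µL drop no wider than about 6 mm, let them attach for 1–2 hours in a humidified incubator, and add medium. She should then compare compounds in crowded fields with matching nuclear counts.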